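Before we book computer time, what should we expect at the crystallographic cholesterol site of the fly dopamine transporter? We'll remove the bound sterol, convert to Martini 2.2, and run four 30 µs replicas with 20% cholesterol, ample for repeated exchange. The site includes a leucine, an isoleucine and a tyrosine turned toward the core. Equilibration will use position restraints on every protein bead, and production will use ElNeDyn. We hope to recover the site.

You might fear that cholesterol won't find its way back, but your runs allow it to arrive and leave many times.

I would look at the handover between stages, where support for the whole structure gives way to support for just its skeleton. Anything that stayed correct only because it was held is then free to move, and monitoring the skeleton won't tell you that it has.

For you, that moment is the start of production, since ElNeDyn ties only backbone beads. The tyrosine can then swing into the membrane and considerably change cholesterol binding, in all four replicas. If it gets in the sterol's way, expect too low an occupancy, and an apparent failure to recover a real site. It could also make new contacts, so I can't promise the sign or size of the error.

Find out first whether the groove keeps its atomistic shape. For each bulky residue, record the distance from its outermost bead to a core backbone bead, and follow it for a few microseconds under production conditions. If one flips outward against consistent crystallographic and atomistic evidence, add a harmonic restraint at the reference distance. An atomistic standard deviation of 0.05 nm suggests about 1000 kJ/mol/nm² at 310 K. Tune this to reproduce the orientation, never the occupancy you hope for. Restart with the residue inward, and keep this restraint on to the last production frame.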